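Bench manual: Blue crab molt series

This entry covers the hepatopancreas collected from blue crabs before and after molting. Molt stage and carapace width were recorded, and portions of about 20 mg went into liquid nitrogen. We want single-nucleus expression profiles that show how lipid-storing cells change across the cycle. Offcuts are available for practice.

Leave out the Tween-20 found in standard nuclei buffers. Freezing and thawing can open these cells unaided, leaving detergent to attack bare nuclei. Support is qualitative and comes from shrimp, so begin with an offcut.

1. Chill a mincing buffer of 75 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. Cold slows the gland's enzymes.
2. Drop the still-frozen portion into 1 mL, so that nuclei emerge directly into buffer.
3. Mince for one minute, then pipette for 30 seconds each with a P1000 and a P200. Continue immediately, since no lysis period is needed.
4. Pass through 40 µm and then 20 µm strainers to prevent chip clogs. Rinse with 1 mL of mincing buffer to recover stragglers.
5. Add 3 mL of wash (the same salts with 40 U/mL RNase inhibitor, to protect transcripts). Spin at 500 g for five minutes at 4°C and resuspend in 400 µL of wash.
6. Stain and look for smooth outlines. Disrupt more only if nuclei remain trapped, because low counts can also mean destruction.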